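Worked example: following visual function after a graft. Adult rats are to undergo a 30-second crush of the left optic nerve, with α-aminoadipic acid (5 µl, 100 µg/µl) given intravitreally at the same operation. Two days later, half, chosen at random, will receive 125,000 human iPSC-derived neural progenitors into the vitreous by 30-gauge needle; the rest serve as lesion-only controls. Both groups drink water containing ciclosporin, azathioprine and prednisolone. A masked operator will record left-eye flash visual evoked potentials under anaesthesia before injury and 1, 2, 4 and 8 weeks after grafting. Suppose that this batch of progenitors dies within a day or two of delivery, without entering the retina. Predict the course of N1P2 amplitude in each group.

Let's start with what generates the signal. N1P2 depends on retinal output reaching the cortex. The crush interrupts most of those axons, many ganglion cells die over the next two weeks, and α-aminoadipic acid adds glial injury. Progenitors that die within two days can neither replace neurons nor provide sustained trophic support.

Now we ask what else separates the groups. Anaesthesia, immunosuppression and the first injection are shared, but only grafted eyes receive a second puncture and a load of dying human cells. That difference doesn't cancel. Ocular inflammation, especially after lens injury, can promote ganglion cell survival and sprouting, so could a dead graft look beneficial? It would have to preserve enough axons still connected to the brain to shift a cortical response. Both groups have already had a puncture and a gliotoxin, and both receive prednisolone, so the extra stimulus is probably too small and brief. Rescuing cell bodies with severed axons would add nothing to our trace.

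We should also consider harm from that second injection. A dense cataract or haemorrhage could reduce the response in an occasional eye, but a bright flash tolerates the mild haze expected from 125,000 cells.

So we draw two essentially overlapping curves. Amplitude falls steeply from baseline by week one, may slip further by week two, and stays low at weeks four and eight. Any slight recovery as spared fibres resume conduction should appear in both groups, with no sustained advantage from the graft.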